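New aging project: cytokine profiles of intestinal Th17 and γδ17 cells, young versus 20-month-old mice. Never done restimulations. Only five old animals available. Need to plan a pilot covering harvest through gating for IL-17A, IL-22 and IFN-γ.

I'll pilot on two or three young mice and save the old five until the protocol works twice, with spleen alongside as a staining control.

For the harvest, I'll take the small intestine, remove fat and Peyer's patches, and strip the epithelium twice in 5 mM EDTA for 15 to 20 minutes at 37°C, adding 1 mM DTT the first time. After rinsing out the EDTA, I'll digest for 30 to 40 minutes in 1 mg/mL collagenase D with 0.1 mg/mL DNase I, then filter, using 40% Percoll if debris is heavy.

I'll restimulate one to two million cells per well for four hours with 50 ng/mL PMA, 500 ng/mL ionomycin and brefeldin A, keeping a brefeldin-only control. Gut γδ17 cells make almost no IFN-γ this way, so I'll prime another well with 40 ng/mL IL-23 for three hours, then add 50 ng/mL PMA, 750 ng/mL ionomycin and monensin (GolgiStop, 1 µL/mL) for 3.5 hours, with a monensin-only control. Priming may work differently in Th17 or old cells, so I'll keep both conditions at both ages. A parallel well with 20 ng/mL each of IL-23 and IL-1β will show whether IL-22 needs boosting. Fixable viability dye, Fc block and surface staining come next, then fixation, permeabilization and cytokine antibodies.

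Gating runs from live CD45+ CD3+ singlets to TCRβ+ CD4+ versus TCRγδ+, then IL-17A against IL-22 and IFN-γ, using unstimulated and FMO controls. PMA lowers CD4, so that gate needs to be generous.

I want over 70% viability and about 1,000 γδ events before moving on. Each real harvest will include both ages, sex-matched, with old mice checked for tumors and absolute counts recorded.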